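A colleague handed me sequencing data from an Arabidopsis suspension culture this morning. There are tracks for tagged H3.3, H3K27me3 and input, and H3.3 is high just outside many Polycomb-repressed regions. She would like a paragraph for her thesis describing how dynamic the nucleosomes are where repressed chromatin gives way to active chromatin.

I can describe enrichment, but I won't say it hints at rapid exchange. H3.3 could also accumulate in nucleosomes that stay put. In fly cells it matches turnover at GAF sites, yet peaks where turnover is locally low at dCTCF-bound Polycomb borders. That limited evidence can't tell me which way plants go. To find out, we should pulse-label new histones in this culture, sort the aligned borders by bound protein, and compare incorporation beneath the H3.3 peak with either side, allowing for nucleosome density. Any statement about speed will come from that label.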